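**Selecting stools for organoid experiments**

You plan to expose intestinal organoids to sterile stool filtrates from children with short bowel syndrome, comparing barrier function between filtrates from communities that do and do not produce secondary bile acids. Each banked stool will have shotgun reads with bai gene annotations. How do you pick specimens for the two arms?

**Problem:** Selecting on baiA, baiB, baiCD, baiF or baiH, even all together, puts non-producers in the producer arm. Nearly all stools from these children show them.

**Action:** Check individual genes against bile acid measurements in a subset containing non-producers. If those five fail to discriminate, try baiE first, accepting baiG and baiI as corroboration without requiring them. Broaden the references to catch divergent carriers, since merely weakening thresholds can admit baiE-like genes outside complete operons. Allocate specimens by baiE once it agrees with the measurements.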